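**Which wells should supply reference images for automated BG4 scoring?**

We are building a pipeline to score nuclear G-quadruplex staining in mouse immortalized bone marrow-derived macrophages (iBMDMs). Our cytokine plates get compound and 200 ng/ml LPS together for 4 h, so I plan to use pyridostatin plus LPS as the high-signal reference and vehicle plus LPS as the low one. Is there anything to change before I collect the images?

Take your high and low references from unstimulated cells given pyridostatin or matched vehicle.

In one immortalized mouse macrophage line, and possibly others, simultaneous LPS removes essentially all of pyridostatin's BG4 increase at 4 h. This happens by both microscopy and flow cytometry, although the combination strongly suppresses many cytokines. Giving LPS first also prevents the increase. If your cells behave this way, your two classes would have the same BG4 intensity, and a classifier might learn cell shape or plate position instead.

1. Confirm a tolerated dose with LPS in the medium. Try 25 µM for 4 h, since anything higher is toxic to that line at your LPS concentration.

2. Plate vehicle, pyridostatin, LPS and combination wells at your assay's dose and time. Vary their positions across three independent experiments.

3. Keep fixation, staining and exposure constant. Segment nuclei on the DNA counterstain and measure background-subtracted BG4 intensity.

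4. Before training anything, verify that pyridostatin alone exceeds vehicle. If it doesn't, sort out the compound, dose or staining.

5. Build the score from those two unstimulated groups, holding one experiment back for testing.

6. Score the LPS and combination wells as unknowns. If the increase persists, report that comparison directly. If it vanishes, report the flat result beside the references. Those references demonstrate an active ligand, but cannot show stabilization during co-treatment or tie cytokine loss to quadruplexes.

7. If you also need bright nuclei in LPS-exposed cells, give 25 µM pyridostatin for 4 h before 4 h of 200 ng/ml LPS, with a vehicle-pretreated partner. That order keeps the increase in the line above. Measure viability and cytokines too, because the longer schedule may not match your assay in either respect.

For your first imaging session, collect all four conditions and label only the LPS-free pair as references.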